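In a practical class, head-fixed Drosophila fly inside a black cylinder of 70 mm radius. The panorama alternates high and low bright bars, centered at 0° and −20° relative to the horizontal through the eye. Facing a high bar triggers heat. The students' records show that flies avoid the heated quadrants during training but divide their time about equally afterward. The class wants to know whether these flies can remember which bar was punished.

1. How do records like these arise?

Flies can turn away from ongoing heat without forming a lasting preference. On black, patterns at or below eye level can produce almost no memory, even when flies discriminate them. This pair averages −10°, so the layout may be hiding an intact ability to learn.

2. What should the students change?

They should lift the pair to an average of +10°, the starting value for vertical-position tasks, whereas color would call for +20°. The centers become 0° and +20°, which by 70 × tan(elevation) lie 0 and 25.5 mm above the eye. They should also level each head under a scaled eyepiece, with the clamp oriented as in the cylinder. An upward pitch of 10° would return the pair's frontal average to the equator.

3. How can they tell whether it worked?

With heat off, (safe time − punished time)/total time should be reliably positive. Since the optimum may vary by strain and rig, they should test separate groups at averages from −20° to +30° in 10° increments, apply a Kruskal-Wallis test, and confirm their selection in untested flies.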